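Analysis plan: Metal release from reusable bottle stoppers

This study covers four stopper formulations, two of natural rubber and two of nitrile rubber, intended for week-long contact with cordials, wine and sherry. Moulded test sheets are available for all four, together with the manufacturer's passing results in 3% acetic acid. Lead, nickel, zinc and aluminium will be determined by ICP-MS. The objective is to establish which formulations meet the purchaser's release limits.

Separate replicates of every formulation will spend ten days at 40 °C in 3% acetic acid or 50% ethanol, with matching blanks. The primary endpoint for each element will be the greater of its two mean concentrations, and any endpoint above its limit will fail the formulation. Both liquids are required because neither is consistently harsher. Some rubbers lose more lead to acid, while other elastomers pass easily in acid and fail on lead or nickel in ethanol. Wine and sherry use will be recorded as untested until ethanol results exist.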